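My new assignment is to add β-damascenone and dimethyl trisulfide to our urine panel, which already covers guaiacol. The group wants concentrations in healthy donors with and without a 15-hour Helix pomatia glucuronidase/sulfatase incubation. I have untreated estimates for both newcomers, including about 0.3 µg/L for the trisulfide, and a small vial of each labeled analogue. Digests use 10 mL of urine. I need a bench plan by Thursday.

Above all, I must give the digests their own standard mixture, scaled to how much each compound actually rises. That means allowing roughly sixteenfold for the trisulfide and thirtyfold for damascenone. Going by functional groups, I would have allowed a large rise for guaiacol, a phenol, and none for these two. Both would then probably overshoot my calibration.

Each spike is the untreated concentration times the urine volume times the expected rise. For the trisulfide, that comes to 0.3 ng/mL × 10 mL × 16, or 48 ng. I'll do the same for damascenone and keep guaiacol's allowance at several hundredfold. The standards go in once incubation ends, since earlier addition could change the answer for reactive compounds.

I can't treat these factors as constants, and the damascenone figure is particularly uncertain. I'll run a few individual donors first, with curves spanning analyte-to-standard ratios of 1:5 to 5:1, then bring the spikes closer to 1:1. I'll also reserve urine for repeats. My report will say "released or formed by treatment," because I don't know the precursors.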